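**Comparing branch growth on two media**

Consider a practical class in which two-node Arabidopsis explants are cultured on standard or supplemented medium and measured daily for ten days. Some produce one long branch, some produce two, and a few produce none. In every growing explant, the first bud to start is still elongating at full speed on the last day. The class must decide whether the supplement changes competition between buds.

Use the day-ten lengths to calculate the relative growth index, and compare the media directly. For each explant, divide the longer bud's length by the total for both buds. The result lies between 0.5, for equal growth, and 1, for complete dominance.

This index misleads when a leading branch stops and a previously suppressed bud then makes up the difference, so that strong competition ends in similar lengths. Here the daily records show that no leader has even slowed. Any second branch therefore grew alongside an actively growing first branch, and the final index can be read in the ordinary way.

Include explants in which at least one bud exceeded about 2.5 mm/day, provided that this rate separates slow from rapid growth in the records. Give the percentage of such explants for each medium, and list the longest bud's lag and maximum rate separately. Then compare the index distributions, treating each explant as one observation. Lower values on the supplemented medium would support weaker competition, and higher values would support stronger competition.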